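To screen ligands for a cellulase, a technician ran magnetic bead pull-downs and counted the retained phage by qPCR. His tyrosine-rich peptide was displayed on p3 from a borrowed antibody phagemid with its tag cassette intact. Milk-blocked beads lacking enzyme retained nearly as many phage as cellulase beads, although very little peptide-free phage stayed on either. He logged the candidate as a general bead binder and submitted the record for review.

Harsher washing is the tempting next step, but it cannot distinguish a sticky peptide from a sticky pairing of peptide and long linker. Neither can his peptide-free control. He should join the same peptide to p3 through three alanines, removing the tags and any amber codon. He should then repeat both pull-downs with matched virion dilutions of each construct and its empty vector. Retained cellulase capture with lower blank recovery would overturn his entry, while persistent background would point toward beads or blocker. The fix is thinly documented, which makes that direct check necessary.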